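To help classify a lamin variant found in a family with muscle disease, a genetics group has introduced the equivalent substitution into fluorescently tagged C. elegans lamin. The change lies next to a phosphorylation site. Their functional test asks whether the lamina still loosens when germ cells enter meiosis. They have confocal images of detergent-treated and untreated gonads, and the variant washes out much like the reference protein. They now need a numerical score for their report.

A useful score follows from the two consequences of loosening: lamin becomes removable by detergent, and some moves into the nuclear interior. Reduced phosphorylation may support the first without the second. A washout score could therefore pass a partly defective variant, and the untreated gonads are needed to measure movement.

Each pixel contains background plus a signal proportional to local lamin. Subtracting background and dividing two regions cancels the proportionality factor, giving Q = (mean rim − background)/(mean interior − background). Because the denominator is small, expose until it is clearly positive. Because projections mix the regions, use one equatorial plane.

Mitotic nuclei show each gonad's starting distribution. The change at meiotic entry is thus D = mean transition-zone Q/mean mitotic Q. Inward movement gives D below 1, while no movement gives about 1.

Report D beside extraction, comparing variant and identically tagged reference with gonads as replicates. A rise toward 1 indicates impaired redistribution even with normal washout. Few mutants support this score, so check its range using reference and detergent-resistant animals. It establishes neither altered phosphorylation nor a cause of human disease.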